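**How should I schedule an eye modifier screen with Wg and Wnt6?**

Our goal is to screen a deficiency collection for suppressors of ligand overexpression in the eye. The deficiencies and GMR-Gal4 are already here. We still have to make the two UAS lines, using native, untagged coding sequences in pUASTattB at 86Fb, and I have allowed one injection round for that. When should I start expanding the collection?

The natural plan is to expand stocks while the injections are under way, then inject again if no founders appear. That could leave you with hundreds of vials and nothing to screen. Both ligands can cause larval or pupal death in pUASTattB without a driver, with hsp70 leak the suspected reason. Repeating the job at greater scale, lower temperature or lower DNA concentration may still yield nothing.

Make your first round count by ordering both inserts in an attB UAS cassette bracketed by two gypsy insulators, at the same landing site. Wg does work in ordinary pUASTattB for some labs, and the insulated alternative is not widely validated, so test your constructs directly. Inject a few hundred embryos apiece with a benign control, and tally larvae, pupae, fertile adults and founders. Losses after hatching that spare the control mean you should revisit the design.

Expand the deficiencies once you have stocks that are healthy without Gal4, including as homozygotes, and that give a reproducible, scorable eye phenotype with it.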